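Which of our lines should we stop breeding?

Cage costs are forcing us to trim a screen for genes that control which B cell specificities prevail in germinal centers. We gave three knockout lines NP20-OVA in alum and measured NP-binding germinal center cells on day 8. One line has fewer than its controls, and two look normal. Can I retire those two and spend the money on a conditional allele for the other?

Screening by NP frequency after NP20-OVA can discard real hits, because NP wins so completely that stronger dominance barely registers. Retest before retiring anything.

Pilot lighter conjugates in wild-type mice, around NP3-OVA and NP9-OVA, until you have one favoring OVA and one favoring NP, with both populations measurable. Give each to all lines and controls. On day 8, stain germinal centers for both specificities and calculate each mouse's ratio of usual winner to usual loser. Prioritize lines whose ratio moves the same way under both conjugates, since that points to altered dominance.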